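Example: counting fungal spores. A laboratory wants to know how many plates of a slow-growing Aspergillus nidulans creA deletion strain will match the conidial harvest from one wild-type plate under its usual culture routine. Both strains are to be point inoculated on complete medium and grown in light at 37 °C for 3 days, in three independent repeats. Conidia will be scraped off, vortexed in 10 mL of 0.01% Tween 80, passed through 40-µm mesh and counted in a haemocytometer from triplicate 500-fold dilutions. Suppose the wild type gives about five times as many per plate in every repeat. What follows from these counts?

A point-inoculated Aspergillus colony spreads outwards and produces chains of conidia behind its growing edge. The harvest from a plate therefore depends on both the area covered and the density of spores on it. Tween helps to wet and disperse the water-repellent conidia, while the mesh holds back clumps of mycelium and lets the spores, only about 3 µm across, pass through. In a standard haemocytometer, each large square holds 0.1 µL, so the mean count per square multiplied by 10,000, by the 500-fold dilution and by the 10 mL volume gives the conidia per plate. These factors are the same for both strains and cancel in the ratio.

The deletion strain grows slowly, so its colony will be smaller after three days, and one might ask whether the counts should be corrected for area. That would matter if the aim were to show that creA affects spore formation itself, because a smaller colony could yield fewer spores while sporulating just as densely. Here, though, the laboratory wants to know how many spores a plate delivers under its usual routine. Slow growth is a real part of that yield, and dividing by area would remove something that the calculation needs to include. The per-plate count is the right measure, and obtaining about the same ratio in three independent repeats makes it a sound basis for planning.

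The deletion strain yields about one fifth as many conidia per plate, so about five of its plates will match one wild-type plate when both are point inoculated on complete medium and grown for three days in light at 37 °C.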